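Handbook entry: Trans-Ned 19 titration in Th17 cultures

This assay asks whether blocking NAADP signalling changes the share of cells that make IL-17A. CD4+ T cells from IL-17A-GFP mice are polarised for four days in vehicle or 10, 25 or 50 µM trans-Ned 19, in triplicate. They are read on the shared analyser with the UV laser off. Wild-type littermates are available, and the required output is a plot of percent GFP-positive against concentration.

1. Culture wild-type cells in vehicle and at all three concentrations, matching activation, exposure time, washes and acquisition settings. Trans-Ned 19 can add GFP-channel signal even without UV excitation, so a vehicle gate may produce a false rise that follows dose and repeats in every replicate.
2. Set four cutoffs, each at the 99.5th percentile of one wild-type sample, and apply each only to reporter cells given the same treatment. This step matters most, because it holds false positives near 0.5% throughout.
3. Apply the vehicle cutoff to the treated wild-type cells to find f, the fraction falsely scored positive. The evidence for this background comes from one laboratory, so measure it here. If nothing shifts, one gate will do.
4. Calculate (observed − f)/(1 − f) from the vehicle-gated reporter fraction. Provided true positives clear the gate, it should roughly match step 2.
5. For intensities, subtract the matching wild-type median on a linear scale, since positive cells also gain signal.
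6. Confirm any remaining increase by ELISA and with BZ194, because real induction can accompany background. Track division too, since 50 µM can slow it.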